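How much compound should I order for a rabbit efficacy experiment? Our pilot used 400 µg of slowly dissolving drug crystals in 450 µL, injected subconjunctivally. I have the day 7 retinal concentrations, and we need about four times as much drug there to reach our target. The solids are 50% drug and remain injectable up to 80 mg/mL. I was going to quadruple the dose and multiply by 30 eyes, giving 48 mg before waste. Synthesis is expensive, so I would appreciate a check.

Settle the injection volume before ordering, because your present dose may be enough. Your calculation carries forward the delivery efficiency of a 450 µL bleb. The same particles in a compact depot can give several times higher retinal levels. Spreading adds scleral area, but may also increase loss to conjunctival vessels and lymphatics, and large blebs can leak.

1. Calculate minimum volume as dose/(drug fraction × maximum injectable solids concentration). Yours is 0.4 mg/(0.5 × 80 mg/mL), or 10 µL. Assay expelled doses, since settling and dead space matter at that scale.

2. Compare 10 with 450 µL, keeping drug and excipient masses identical and changing only saline. Inject posteriorly and note reflux.

3. For volumes 20- to 100-fold apart, provisionally expect a 3- to 20-fold advantage for the smaller. Use about 1 + 16(s/ln R)² animals per group for 80% power at two-sided 5% significance. Here s is your pilot's standard deviation of natural-log concentrations and R is the fold difference. If s is 0.8 and R is 3, use ten.

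4. Make the assay sensitive enough for the dilute group, and include active metabolites. If the compound binds melanin, use pigmented rabbits and dissect retina away from choroid and pigment epithelium.

5. Add early and late samples, including the injection site. Drug missing immediately suggests reflux or underdosing, while a steeper decline suggests faster clearance.

6. Base the order on the 10 µL result. If it reaches your target, 30 eyes need 12 mg, plus material for the comparison and measured handling losses. If it falls short, estimate a new dose from that result, recalculate the minimum volume, and confirm exposure.

Don't cut the order on the expected gain alone. The evidence is thin, the mechanism is untested, and there is no established rule for converting a volume ratio into a retinal concentration.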